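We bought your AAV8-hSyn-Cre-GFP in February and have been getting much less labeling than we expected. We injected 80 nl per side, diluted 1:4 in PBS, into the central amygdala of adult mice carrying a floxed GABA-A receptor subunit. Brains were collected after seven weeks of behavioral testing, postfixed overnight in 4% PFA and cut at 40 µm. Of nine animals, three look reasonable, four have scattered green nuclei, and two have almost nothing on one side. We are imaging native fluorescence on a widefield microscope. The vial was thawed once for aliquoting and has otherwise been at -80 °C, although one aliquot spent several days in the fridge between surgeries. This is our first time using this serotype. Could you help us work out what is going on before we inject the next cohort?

The likeliest explanation is a low dose combined with variable delivery, since 80 nl at 1:4 contains only about 20 nl of stock. Nearly blank single sides point to a clog, backflow or a miss.

- Start by staining spare sections for GFP or Cre. Native Cre-GFP is often dim after overnight fixation, and recombination needs very little Cre, so you may be underestimating deletion. Confirm with receptor staining or in situ hybridization.
- Find the needle tracks in the weak hemispheres. Next time, watch the meniscus move, inject at 20 to 50 nl/min and wait ten minutes before withdrawing.
- Match animals to aliquots. Several days at 4 °C is usually fine, but diluted virus can stick to plastic, so dilute fresh in low-binding tubes with 0.001% Pluronic F-68.
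- Count NeuN-positive cells and stain for GFAP and cleaved caspase-3, because seven weeks of Cre expression or lost inhibition could have killed transduced neurons. Adult γ2 deletion can do this in the paraventricular hypothalamus, though your subunit and region may differ. If neurons are missing, more virus could worsen it, and your behavior may reflect a lesion.

Before the next cohort, pilot 150 to 200 nl at 1:4 and 1:2 in a few floxed and wild type mice, checking spread and toxicity at three to four weeks. Keep some to your full endpoint, since cell death can come later. Loss only in floxed mice implicates the deletion. AAV8 generally works well in the amygdala. If well-placed injections remain weak after staining and neurons are intact, send us the lot number and images so we can look into the lot.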